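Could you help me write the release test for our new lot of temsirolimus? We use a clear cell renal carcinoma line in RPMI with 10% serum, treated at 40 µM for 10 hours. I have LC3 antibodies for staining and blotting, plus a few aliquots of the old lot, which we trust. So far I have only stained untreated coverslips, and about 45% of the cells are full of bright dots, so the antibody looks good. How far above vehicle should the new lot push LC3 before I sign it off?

Do not require it to go above vehicle. Under your conditions, a good lot may well give fewer dots and a weaker LC3-II band. Autophagy both makes and destroys LC3-II, so the level is roughly formation divided by the clearance rate constant. Your untreated cells appear to have high basal autophagy, and temsirolimus can accelerate clearance enough to drain that pool while flux rises. This rests on one line at a high dose, so let your old lot settle the direction.

First, run the old lot at 40 µM for 10 hours on at least three separate occasions. Keep the medium and subconfluent density the same. Each time, include vehicle, drug, 40 µM chloroquine, and both together. Check viability, and avoid extending the incubation overnight, because the combination can kill by 18 hours.

Next, fix coverslips in methanol, score at least 200 cells per condition, and record the percentage with more than 20 puncta. Blot matched lysates for LC3-II over actin and phospho-S6 over total S6. Read phosphorylation from the chloroquine-free lanes, because chloroquine can bring some of it back.

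Then divide each treated LC3 value by its vehicle value and set your limits from those reference ratios. There is no standard percentage drop to borrow.

Finally, test the new lot beside the old. If the old lot clears LC3, sign off when the punctate fraction and LC3-II are both below vehicle and within your limits, chloroquine prevents the drop, and phospho-S6 disappears. Quarantine and retest a lot that leaves LC3 unchanged or raises it. Discard the run if the old lot fails or chloroquine alone produces no buildup.

To check that formation also rose, look for more LC3-II in the combination lane than with chloroquine alone. Dot scoring will be near its ceiling there. Passing at this dose shows activity, while potency needs a phospho-S6 dilution series.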